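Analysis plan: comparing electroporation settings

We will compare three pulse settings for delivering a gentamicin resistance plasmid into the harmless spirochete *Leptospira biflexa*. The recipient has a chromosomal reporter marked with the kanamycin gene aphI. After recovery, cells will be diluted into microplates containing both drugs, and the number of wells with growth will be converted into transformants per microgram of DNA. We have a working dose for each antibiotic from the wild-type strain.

First, titrate gentamicin against the aphI recipient itself, using duplicate twofold dilutions alongside wild-type and gentamicin-resistant controls. Select at a concentration that stops the recipient and comfortably spares the resistant control, then verify that no-DNA wells stay empty.

Wild-type doses could inflate every efficiency estimate. In *Borrelia burgdorferi*, PflgB-aphI can lift the inhibitory gentamicin concentration from around 20 to 80 µg/mL, so untransformed cells survive the customary 40 and selection needs at least 80. Whether *L. biflexa* behaves similarly is uncertain, so our own titration will set the dose.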